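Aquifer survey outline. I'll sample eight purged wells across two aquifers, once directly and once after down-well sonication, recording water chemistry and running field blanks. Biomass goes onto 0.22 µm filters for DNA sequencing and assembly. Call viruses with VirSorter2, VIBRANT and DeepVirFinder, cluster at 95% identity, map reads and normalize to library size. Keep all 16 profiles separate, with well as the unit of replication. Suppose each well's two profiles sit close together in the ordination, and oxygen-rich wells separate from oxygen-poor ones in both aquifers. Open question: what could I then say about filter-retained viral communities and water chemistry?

If this survey misled me despite clean blanks, where would the error have entered? I'd first suspect sonication, which can release sediment and biofilm with attached viruses that no field blank would reveal. But to create the oxygen pattern, that material would have to drive the separation, and the direct samples separate too. Each well's two profiles also sit close together, so the sonication effect is small relative to the main pattern. It could still add rare types, so I'd compare richness within pairs.

Next I'd consider what gets counted as viral. Most free virions pass a 0.22 µm filter, leaving a fraction enriched in prophages, infected cells, and large or attached particles. Your wording already allows for that. However, cellular fragments miscalled as viral could follow oxygen simply because their source microbes do, and both paired samples would share the error. They would have to carry much of the signal to produce the whole separation. That seems unlikely with sensible length and score thresholds, especially as real viruses should follow their hosts too. Repeating the ordination with contigs carrying viral hallmark genes is an easy check.

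Finally, could oxygen merely stand in for location? Seeing the split in both aquifers argues against aquifer identity as the explanation, although oxygen may still covary with depth, nitrate, iron and host composition.

I'd conclude that filter-retained viral community composition is associated with oxygen status across these eight wells, consistently in both aquifers, and that this pattern is robust to sonication. I'd report it as an association in relative composition, plausibly mediated by host communities. It wouldn't establish a direct effect of oxygen, or describe absolute viral abundance, infection activity or the free viruses in the filtrate.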